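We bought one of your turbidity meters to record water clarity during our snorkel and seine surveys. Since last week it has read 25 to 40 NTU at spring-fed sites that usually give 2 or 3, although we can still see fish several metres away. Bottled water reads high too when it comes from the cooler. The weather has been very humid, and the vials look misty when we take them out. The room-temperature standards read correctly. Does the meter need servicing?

It's very unlikely to need servicing. The misty vials point to condensation: cold spring water or chilled bottled water cools the glass below the dew point, and the droplets scatter light, which the meter reads as turbidity. Your room-temperature standards stay dry and read correctly, and you couldn't see fish several metres away at a true 25 to 40 NTU.

To confirm it, fill a vial with chilled bottled water and read it. Then let it reach air temperature with the cap on, dry it and read it again. It should fall to below about 1 NTU.

In the field, warm each capped vial for 5 to 10 minutes in a cup of water at or slightly above air temperature, until it no longer fogs. Wiping alone rarely works, because cold glass mists again inside the meter. Dry it with a lint-free cloth, apply a very thin film of silicone oil if your manual calls for it, invert gently to resuspend particles, and read promptly. Warming can release small bubbles, so tap off any that cling to the glass. If that's awkward on site, keep samples cool and dark and read them at room temperature within 24 hours.

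Check the sample well for moisture too, and let it air dry indoors with the lid open. Storing the meter with a desiccant pack helps in this weather. Don't recalibrate to compensate, and flag the affected readings since last week as unreliable, because fogging varies too much to correct afterwards. Any underwater visibility distances you recorded can still document clarity for those surveys.

If warm, dry bottled water still reads high, try a clean, unscratched vial. Servicing would only be worth arranging if that also fails or the standards begin to drift.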